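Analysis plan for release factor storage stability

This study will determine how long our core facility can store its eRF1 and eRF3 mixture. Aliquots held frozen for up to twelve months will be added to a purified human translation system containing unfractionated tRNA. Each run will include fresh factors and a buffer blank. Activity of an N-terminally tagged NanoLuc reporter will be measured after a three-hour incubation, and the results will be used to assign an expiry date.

Three hours with unfractionated tRNA may allow stop codon readthrough, so spoiled factors could pass on light from extended luciferase. The primary endpoint will therefore be the proportion of reporter migrating above normal size on an anti-tag blot after RNase A digestion. Gels will resolve the predicted extensions, calculated at 0.11 kDa per downstream codon. An increase over fresh factors will indicate lost function, and luminescence will be secondary.

Evidence across laboratories is conflicting, so we will first verify that the buffer blank produces this shift with our reporter.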